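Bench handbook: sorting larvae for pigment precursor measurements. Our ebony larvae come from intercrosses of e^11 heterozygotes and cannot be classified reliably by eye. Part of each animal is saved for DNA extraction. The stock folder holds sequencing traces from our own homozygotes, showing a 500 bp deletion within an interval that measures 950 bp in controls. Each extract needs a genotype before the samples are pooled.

The usual assay flanks the recorded lesion, and it fails when the record is wrong, as can happen with e^1's exon 2 insertion. Reports are mixed, so stocks need individual checks. Our e^11 deletion is already sequenced, so proceed normally.

1. Amplify the 950 bp interval, because it spans both breakpoints.
2. Score 950 bp as wild type, 450 bp as homozygous mutant, and both as heterozygous, because each chromosome contributes its own product.
3. Check that a known heterozygote shows both bands, because the shorter product can dominate.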